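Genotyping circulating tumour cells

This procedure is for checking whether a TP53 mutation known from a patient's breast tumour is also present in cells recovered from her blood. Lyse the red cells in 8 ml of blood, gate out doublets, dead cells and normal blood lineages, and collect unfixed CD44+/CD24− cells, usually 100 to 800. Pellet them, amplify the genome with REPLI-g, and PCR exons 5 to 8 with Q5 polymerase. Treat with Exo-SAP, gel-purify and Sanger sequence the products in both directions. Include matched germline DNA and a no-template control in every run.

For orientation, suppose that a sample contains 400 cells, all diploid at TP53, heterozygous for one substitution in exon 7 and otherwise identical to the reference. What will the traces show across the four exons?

Let's start with 400 cells, which give us 400 mutant and 400 normal copies of TP53, and see what could upset that balance. Ordinary fixative-free red cell lysis, antibodies and sheath fluid leave the bases intact, so we avoid formalin-type artefacts. Tube walls and an invisible pellet could cost us cells, and REPLI-g's alkaline denaturation may nick some DNA, but neither favours an allele. Even after losing 90%, we have about 40 copies of each, well clear of the few-copy range where dropout is common.

Could amplification invent a mutation? Sanger sequencing needs a variant in roughly 15 to 20% of molecules. An error in the very first copy of one template would reach around 0.1% with full recovery, or 1% after that heavy loss. Both phi29 and Q5 proofread, and their rare errors scatter across positions. Exo-SAP removes primers and nucleotides, while any UV damage during gel excision is also scattered and would mainly weaken the read.

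So we expect clean reference sequence in exons 5, 6 and 8, and one double peak in exon 7, with mutant and normal bases at roughly comparable heights in both directions. The germline should show only the reference base, and the no-template control should give no TP53 product.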